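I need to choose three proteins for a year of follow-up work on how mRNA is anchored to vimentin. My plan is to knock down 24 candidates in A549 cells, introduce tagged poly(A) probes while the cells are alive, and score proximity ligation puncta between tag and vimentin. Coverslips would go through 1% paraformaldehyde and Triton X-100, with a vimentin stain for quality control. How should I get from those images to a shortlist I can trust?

Your shortlist depends on detecting a fall from baseline, so start by securing a strong baseline. With your planned preparation, mRNA-vimentin ligation signal is lower than with methanol followed by acetone. Fewer puncta mean proportionally more counting noise, which makes partial losses harder to rank. Your quality check would miss this, as the two preparations give similar vimentin staining and similar probe volume. Paraformaldehyde in BRB80, a microtubule-stabilizing buffer, also falls short.

1. Grow the cells on glass, with a non-targeting knockdown control in every batch, and confirm that each target is depleted.
2. After probe delivery, return the cells to growth medium for 15 minutes.
3. Give every coverslip 10 minutes of methanol and then 2 minutes of acetone. The customary temperature is −20 °C.
4. Rehydrate, block and run the assay. You can begin with both primary antibodies at 1:1000.
5. Carry along an untagged-probe sample and a sample whose vimentin has been depolymerized by 4 hours in 6 mM acrylamide. Accept a batch only if both show almost no puncta and the non-targeting cells stand well above them.
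6. Image the full depth of each cell and calculate puncta divided by probe volume.
7. Divide each knockdown's mean by the non-targeting mean from the same batch, and rank these ratios across independent repeats.
8. Inspect the vimentin network in the leading hits, because losing filaments also lowers the signal.

The ratios should not be converted into numbers of anchored molecules. The solvents' extra signal might reflect better preservation or detection of contacts, but it might also include RNA precipitated onto filaments.

Run the entire screen with methanol and acetone, and take forward the three knockdowns that most reproducibly lower the ratio while leaving the filaments intact.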